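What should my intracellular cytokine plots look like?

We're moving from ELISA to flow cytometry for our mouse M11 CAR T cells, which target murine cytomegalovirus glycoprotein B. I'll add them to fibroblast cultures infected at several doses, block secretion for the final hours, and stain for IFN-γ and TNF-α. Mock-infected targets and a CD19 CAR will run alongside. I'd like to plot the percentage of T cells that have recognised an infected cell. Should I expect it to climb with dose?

It is common to count each cytokine-positive event as a T cell that met an infected target, but the stain doesn't record what triggered it. Glycoprotein B is on virions too, and purified virions make mouse M11 cells produce both of your cytokines in vitro with no targets present.

So expect the positive fraction to climb, while mock-infected and CD19 CAR wells stay near background. You would see that pattern with either trigger. Free virus probably contributes to such a rise, although its share is unknown and infected cells could account for most of it. Here is how to proceed.

1. Plate 50,000 T cells per well without fibroblasts. Give them medium or purified virions at a multiplicity of infection of 0.5–8 for 24 hours, blocking secretion at the end as in your cocultures.

2. Do this for M11, CD19 CAR and non-transduced cells, including 1 μg/mL anti-CD3 and anti-CD28 to confirm that each can respond. A virion response in M11 alone shows that cell-free antigen suffices.

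3. Collect cell-free supernatant from infected and mock-infected fibroblasts over the same interval as your coculture, and put fresh T cells in it. A response confined to M11 in infected supernatant means your cultures release enough to activate it. A blank doesn't exclude virions concentrated beside infected cells.

4. Stain intact infected fibroblasts for surface glycoprotein B, and test M11 against virus-free cells expressing it. These show that the antigen is accessible and that the CAR can respond to it on a cell.

5. Measure specific lysis of infected fibroblasts, for instance by release of virus-encoded luciferase at six hours against your control T cells. This is the step that tests the CAR on infected cells, though luciferase release can miss an active CAR.

Label your axis "cytokine-positive CAR T cells", attribute the signal to infected cells, free virus or both, and rest the recognition claim on staining plus lysis.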